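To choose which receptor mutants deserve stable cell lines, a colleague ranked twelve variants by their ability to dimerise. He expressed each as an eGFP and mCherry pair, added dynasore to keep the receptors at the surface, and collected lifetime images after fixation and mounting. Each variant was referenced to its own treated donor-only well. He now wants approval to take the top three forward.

Each recorded decay pools light from eGFP and anything else emitting nearby. Dynasore fluoresces across green and red and can carry through fixation, detergent, borohydride and rinses into the mountant, cutting apparent lifetime by as much as about two-thirds. Dim variants suffer most, so even with matched references his ranking could reflect expression.

Hold the approval. This carry-over is sparsely characterised, so he should compare mounted, untransfected cells with and without drug, and check that his favourites show lowered acceptor anisotropy. If drug light could explain the gaps between variants, he should rank them again using dominant-negative dynamin.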